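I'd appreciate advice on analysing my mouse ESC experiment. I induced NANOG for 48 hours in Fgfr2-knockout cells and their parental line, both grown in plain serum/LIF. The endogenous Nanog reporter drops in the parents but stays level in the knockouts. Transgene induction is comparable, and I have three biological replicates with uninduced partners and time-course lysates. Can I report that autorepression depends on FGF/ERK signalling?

Yes. Trouble arises when 2i is assumed to silence ERK, because CHIR99021 revives phospho-ERK from around eight hours after feeding, even without induction. Autorepression then persists, whereas PD0325901 alone in serum/LIF suppresses both. Your cultures contain no CHIR, so read the knockout comparison normally.

Calculate 1 − (induced/uninduced) from background-subtracted medians for each replicate and compare genotypes. Loss of repression with comparable induction supports dependence. Since findings elsewhere are mixed, use your lysates to confirm that knockout phospho-ERK stays low, and include that blot in the figure.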